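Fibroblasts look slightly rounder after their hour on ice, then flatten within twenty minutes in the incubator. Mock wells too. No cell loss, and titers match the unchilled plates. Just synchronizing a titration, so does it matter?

No, it doesn't matter for your titration. Fibroblasts commonly round a little in the cold as their microtubules depolymerize, then spread again on warming. Your mocks do the same, the cells stay attached, and the titers match the unchilled plates, so carry on as you are.

Just keep the time on ice consistent between plates and wash gently down the wall while the cells are rounded. Adding prewarmed medium at the shift gives you a sharper start time than letting the plate warm in the incubator.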